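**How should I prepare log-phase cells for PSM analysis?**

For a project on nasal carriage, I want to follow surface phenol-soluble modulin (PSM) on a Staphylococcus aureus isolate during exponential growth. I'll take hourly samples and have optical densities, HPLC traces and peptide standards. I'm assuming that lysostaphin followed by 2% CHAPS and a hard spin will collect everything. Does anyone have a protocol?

**Best answer**

Keep the cells whole and wash the peptide off. Your proposed extraction recovers less PSM than washing does in overnight cultures of strain Newman. Your strain and growth phase differ, so treat that as a risk to test.

Start with 5 ml, pelleted at 2,300g for 20 minutes. Add 300 µl of 6 M guanidine hydrochloride, vortex for 10 minutes, and clear at 20,400g for 5 minutes. Prepare that liquid for reversed-phase HPLC alongside your standards.

If you also want lysates, incubate duplicate pellets with lysostaphin or just buffer, adjust to 2% CHAPS in matching volumes, and clear. If digestion repeatedly gives less PSM per cell, stay with washing. If it doesn't, peptide from inside the cells could be covering a loss. Add a known spike, near the native amount, before digestion and calculate:

Recovery = (amount in spiked lysate − amount in unspiked lysate) / amount added.

Accept lysates only if recovery is nearly complete. For your time course, use the washes and plot extractable surface PSM per cell equivalent.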